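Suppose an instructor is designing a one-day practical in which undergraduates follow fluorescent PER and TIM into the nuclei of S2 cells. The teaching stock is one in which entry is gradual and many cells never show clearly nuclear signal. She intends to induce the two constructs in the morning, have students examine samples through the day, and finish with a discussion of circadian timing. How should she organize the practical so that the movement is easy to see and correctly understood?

The speed and extent of PER and TIM entry can depend on how much importin α1 a culture has. In one S2 subline with poor entry, adding this import factor moves the onset from roughly four hours to roughly two, and most cells have distinctly nuclear protein by eight. The cells may be naturally short of importin, or the extra supply may bypass a regulated step. In flies, extra importin α1 leaves the behavioral period unchanged. A practical using PER and TIM alone therefore risks both unconvincing images and the mistaken lesson that the wait measures the clock's delay.

Rehearse with the teaching stock, which need not respond in the same way.

1. Obtain a constitutive expression plasmid for full-length importin α1. Avoid the version missing the importin-β-binding domain, which binds TIM well but cannot deliver it.
2. Transfect inducible wild-type PER and TIM into two cultures. Add the importin plasmid to one and the same amount of empty vector to the other.
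3. Prepare two negative controls with added importin, one containing PER without TIM and one containing PER with TIM whose nuclear localization signal is mutated. Both stay cytoplasmic and give students a visual reference.
4. Induce, fix samples after two, four and eight hours, and stain the nuclei.
5. Hide the labels and assign at least 100 cells from each condition and time to nuclear, uniform or cytoplasmic classes.
6. Decode the slides and plot the proportions against time.

Eight hours is a long teaching day, so prepare the last samples in advance. If the rehearsal shows no effect of importin, drop that plasmid. If entry is earlier or clearer, give each student pair both sets of slides, have them report the dependence on importin dose, and build the closing discussion on why faster entry in a dish need not mean a faster clock.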